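Someone labelling DNA nicks with fluorescent nucleotides would assume that a glowing gel band, far from the free nucleotide, is labelled DNA. However, impurities in the dye stock can migrate to that very spot and inflate the signal. Arriving at the right position does not establish what has arrived.

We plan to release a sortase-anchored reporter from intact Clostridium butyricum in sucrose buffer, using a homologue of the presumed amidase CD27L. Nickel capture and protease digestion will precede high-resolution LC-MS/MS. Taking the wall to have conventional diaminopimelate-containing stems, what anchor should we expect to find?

A prediction like this is usually tested by position on a mass axis, where anything of equal formula passes for the predicted product. The gel band becomes a peak carrying an extra 372.164 Da, and the labelled DNA becomes a tripeptide starting at L-Ala. The intruder is a tetrapeptide shorn of that residue, which would make untrimmed anchors seem more plentiful than they are. Unlike dye impurities, it belongs to the analyte, so cleanup won't help.

With CD27L and intact C. difficile, stems can begin at D-Glu and carry their alanine last, for reasons still unknown. Suspect this here without assuming it. Include trimmed candidates, among them the alanine-free stem at 301.127 Da. Then fragment the 372.164 Da form, accepting Glu first and alanine last only if several ions support losses of 129.043 and 89.048 Da from the stem.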